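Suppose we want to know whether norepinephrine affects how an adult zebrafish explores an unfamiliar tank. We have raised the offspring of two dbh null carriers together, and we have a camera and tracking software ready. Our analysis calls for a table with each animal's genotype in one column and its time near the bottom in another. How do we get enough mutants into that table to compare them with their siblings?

The genotype column comes from fin clips taken under anesthesia, so every subject must first survive tricaine. At the routine 0.16 mg/ml, adult dbh homozygotes often do not. Your mutant group would shrink before filming began, and the survivors might be unrepresentative. Instead, clip the whole family, from the first animal onward, at 0.08 mg/ml, which the mutants survive. That is a fiftyfold dilution of buffered 4 mg/ml stock. Wait patiently for unresponsiveness. The figure reflects a single laboratory's practice, so tally deaths by genotype. Finally, film before breeding, because mating is sometimes fatal to these mutants.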